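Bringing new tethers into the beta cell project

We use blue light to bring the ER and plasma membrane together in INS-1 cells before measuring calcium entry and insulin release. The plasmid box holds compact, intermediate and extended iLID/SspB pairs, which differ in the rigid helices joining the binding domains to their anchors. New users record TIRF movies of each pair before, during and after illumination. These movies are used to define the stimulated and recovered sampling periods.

1. **Assign separate timings to every pair.** Expect the extended pair to make contacts soonest, grow the broadest patches, lose them slowest and finish furthest above baseline. Timing based on iLID relaxation misses this, and ranking by local partner concentration inverts it.

2. **Write down the estimated gap.** Add the dimerizer's length to 0.15 nm for each helical residue on either side. The trend is supported only for rigid designs spanning about 9 to 23 nm, and its magnitude needs measuring in our cells.

3. **Hold expression and light constant.** Strong expressers make oversized contacts, and higher power hastens both appearance and loss. Either can obscure the contribution of length.

4. **Film recovery until it stays flat.** Use non-activating excitation and budget tens of minutes or more. An early stop cannot distinguish slow decay from a raised plateau.

5. **Measure outlines in the plasma membrane partner's image.** Run a top-hat filter, threshold by Otsu's method and delete intracellular puncta visible beforehand. Log area fraction, mean size and density. ER images contain misleading bright structures, and raw TIRF brightness varies with gap width.

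6. **Fit the two phases separately.** Use A(t) = A₀ + ΔA(1 − exp(−k_on·t)) from light on and A(t) = P + (A_peak − P)exp(−k_off·t) from light off. Never fix P at the baseline A₀, because that hides incomplete reversal. Enter both ln2/k values and (P − A₀)/(A_peak − A₀) in the construct record.

7. **Label a sample recovered only at baseline.** The same condition applies to a second stimulus. Otherwise, note the residual and how long you watched, since contacts might still clear later.

8. **Prefer the compact pair when reversal is the priority, but check STIM1 entry.** Tight gaps largely shut STIM1 out, which matters for calcium work. MAPPER enters at all these spacings and will give no warning.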